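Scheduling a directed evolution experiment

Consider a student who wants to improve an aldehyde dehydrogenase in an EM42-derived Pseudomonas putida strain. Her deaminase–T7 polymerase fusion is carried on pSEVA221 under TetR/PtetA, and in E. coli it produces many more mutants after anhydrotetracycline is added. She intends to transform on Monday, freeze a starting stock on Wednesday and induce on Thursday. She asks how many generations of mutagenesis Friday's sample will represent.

A promoter's off state does not necessarily survive a change of species. In this lineage, her cassette is likely to run almost at full strength without inducer, and low copy number offers no assurance against it. Counting from Thursday would miss days of mutagenesis, and Wednesday's stock could already contain variants.

To find out, she should substitute GFP for the fusion and leave the rest of the plasmid unchanged. She then examines both species by cytometry, with no inducer and with 0.5 µM, at zero, one and two hours. After subtracting the empty-vector median from each reading, she divides the induced value by the uninduced one. Superimposed bright peaks and a quotient of about one mean that she must count generations from Monday and use the untransformed strain as her ancestor. A Thursday start would require a different or retuned regulator.

The measurement matters because experience varies between laboratories. Complete loss of control has no known independent confirmation, and other Tet cassettes, some bearing the same name, remain inducible in P. putida.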